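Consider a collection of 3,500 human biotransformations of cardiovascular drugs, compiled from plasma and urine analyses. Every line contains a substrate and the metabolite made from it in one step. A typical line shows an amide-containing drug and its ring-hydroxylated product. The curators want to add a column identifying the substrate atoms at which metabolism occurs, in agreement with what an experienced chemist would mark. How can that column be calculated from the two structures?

A metabolite inherits most of its skeleton from the substrate, while any added atoms come from co-reactants absent from the record. A correct alignment must therefore preserve the shared skeleton and leave additions unmatched. Maximum common substructure (MCS) alignment does this by construction.

Suppose instead that the amide oxygen is matched to the new hydroxyl. The amide carbon now appears to have reacted alongside the true ring site, giving a partly correct label. RXNMapper can make such assignments, which probably accounts for its roughly threefold excess of partial labels and substantially fewer exact ones. LocalMapper is about as accurate as MCS, so the weakness does not follow from machine learning itself.

Since chemists mark where reactions begin, the alignment needs interpreting. Standardise charges and tautomers so that drawing differences disappear. Heavy-atom counts and containment then yield three cases.

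If the substrate sits inside a larger metabolite, something was attached, so choose atoms with a new neighbour, including the carboxyl carbon for carnitine. Glutathione can alter bond orders, so detect it first and choose its sulfur's attachment atom.

If a smaller metabolite sits inside the substrate, something left. Choose the departing carbon at the break, or a departing heteroatom's surviving neighbour. For ester hydrolysis, choose the carbonyl carbon, or an inorganic ester's phosphorus or sulfur.

The remaining cases are complex and most need review. Oxidative dehalogenation points to the carbon carrying halogen. Fully matching skeletons point to hydrogen or charge changes. Otherwise, a looser MCS reveals changed environments. Hydrolysis implicates both epoxide carbons or a lactone's carbonyl carbon.

Symmetry-equivalent atoms are indistinguishable, so include them, and record the deciding rule. The argument excludes multistep records, simultaneous transformations and chiral inversions.

Because the mapper evidence comes from one database, verify n = 1.96²p(1−p)/e² random lines, about 140 at accuracy p = 0.9 and margin e = 0.05. Separate exact, partial and neighbour-only matches, and examine partial ones for relocated atoms.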